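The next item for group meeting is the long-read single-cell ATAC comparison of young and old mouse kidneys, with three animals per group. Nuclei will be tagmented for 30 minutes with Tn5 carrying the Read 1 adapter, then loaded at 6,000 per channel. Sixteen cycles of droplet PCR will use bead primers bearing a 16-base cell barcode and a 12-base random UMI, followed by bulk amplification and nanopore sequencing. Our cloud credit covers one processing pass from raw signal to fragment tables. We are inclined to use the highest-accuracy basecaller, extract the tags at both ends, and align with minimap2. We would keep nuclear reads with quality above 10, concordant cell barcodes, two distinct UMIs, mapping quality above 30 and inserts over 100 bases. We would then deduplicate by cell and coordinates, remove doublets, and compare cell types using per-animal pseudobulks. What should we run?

For an age difference to reach our pseudobulks, real fragments have to survive every filter. With Read 1 adapters on both ends, both can take bead primers from the same droplet, so concordant barcodes make sense. Matching ends suppress amplification of short fragments, which suits long reads and means the 100-base cutoff should cost little. The quality thresholds look ordinary, and per-animal pseudobulks respect our replication.

Two distinct UMIs is the requirement we have less reason to trust. We picture independent priming events leaving different tags, but these strands have complementary ends. A strand with a bead primer at its 5′ end and only the adapter complement at its 3′ end can fold back, extend, and copy its own UMI and barcode. A perfectly good fragment would then carry the same UMI twice. Later priming can replace a tag, so we cannot confidently predict how common that will be after sixteen cycles. If it is common, we would discard much of the library, possibly according to fragment length.

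Nor would distinct UMIs prove much, because fresh bead primers can give copies of one fragment new tags in every cycle. Our deduplication by cell and coordinates is immune to that and needs no UMIs. The rule might catch foldback artefacts, but those should reveal themselves by aligning twice to one locus in opposite directions. We would be risking our only processing pass for very little.

So we run the highest-accuracy basecaller, tag extraction and minimap2, dropping the distinct-UMI requirement and writing both UMI sequences into the fragment table, where we can inspect them locally. The other filters, coordinate deduplication, doublet removal and the comparison of three young against three old animals go ahead as proposed.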